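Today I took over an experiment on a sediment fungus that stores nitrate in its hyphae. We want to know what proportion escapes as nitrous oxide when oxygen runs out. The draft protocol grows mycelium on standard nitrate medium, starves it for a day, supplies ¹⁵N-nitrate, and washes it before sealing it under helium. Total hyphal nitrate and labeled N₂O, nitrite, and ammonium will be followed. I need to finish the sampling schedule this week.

I should reserve at least three portions of washed mycelium from every batch at time zero and measure how much of their nitrate is actually ¹⁵N. This fungus grows up on unlabeled nitrate, and a day of starvation may leave plenty behind. Using the purity printed on the tracer bottle could then halve my emission estimate. There is too little evidence to borrow an enrichment from another organism.

I will make freeze-thaw extracts, account for carried-over wash water, and assay both total and labeled nitrate. Labeled divided by total gives me f.

For N₂O, I need excess ¹⁵N atoms in headspace and liquid together, counting doubly labeled molecules twice. The emitted proportion is then the gain in those atoms / (f × the drop in hyphal nitrate). Nitrite and ammonium get the same denominator, and I will carry the error in f through all three.

This relies on a stable f, so I will keep the incubation medium free of nitrate. I won't attribute anything to fungal biomass until I have totaled the corrected yields.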